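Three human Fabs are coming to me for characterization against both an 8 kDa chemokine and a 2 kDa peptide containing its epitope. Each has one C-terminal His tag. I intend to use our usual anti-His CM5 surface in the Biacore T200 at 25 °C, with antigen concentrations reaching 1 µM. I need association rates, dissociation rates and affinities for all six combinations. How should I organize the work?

I cannot count on all six giving textbook curves. With this capture format, some pairs show a response that peaks and then sags during injection at high antigen concentrations. Small proteins do it too, but I expect any sag to be clearest with the peptide. Double referencing leaves it in, and a global 1:1 fit cannot reproduce it.

One possible reason is that antigen binding dislodges a little Fab. A 1% loss of a 50 kDa Fab would erase 25% of my peptide's maximum response. Another is that antigen slowly sticks to the reference. Buffer blanks would miss both.

My order of work will be as follows.

1. I will run each antigen as a two-fold series in duplicate and apply double referencing.
2. I will inspect the 1 µM curves, work downward, and crop each association before any sag. This choice matters most.
3. I will fit each remaining segment to y = Beq × (1 − exp(−kobs × t)), with Beq as its plateau, and regress kobs on concentration to get kon from the slope.
4. I will obtain koff from a separate exponential fit of dissociation. Its endpoint stays at zero unless the artifact has moved the final baseline, in which case it floats.
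5. I will compute KD = koff/kon. Any pair too fast for that gets a one-site fit of its pre-sag plateaus against concentration.

For an awkward series, I will compare the raw active and reference signals at 1 µM with a Fab-loaded buffer cycle. Antigen gathering on the reference means changing the reference or buffer, because cropping would conceal that error. An active signal dropping faster than the blank during injection points to likely Fab loss, so important values would need confirming with firmer attachment.

I will build the analysis template around adjustable association windows and separate dissociation fits, and use it for all six combinations.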